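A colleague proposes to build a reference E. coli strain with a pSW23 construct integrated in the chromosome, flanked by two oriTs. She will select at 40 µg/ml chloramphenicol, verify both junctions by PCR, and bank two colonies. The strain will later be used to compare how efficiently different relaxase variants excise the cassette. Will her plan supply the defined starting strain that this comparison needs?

The colonies on an integration plate are shaped by the drug as well as by the integration. With this kind of pSW23 construct, chloramphenicol pressure drives the accumulation of cells carrying host IS10 just upstream of cat. At 40 µg/ml, she should expect essentially every integrant to have it. Junction PCRs that do not span that site will look correct, and she would go on to measure excision of a cassette containing an unplanned 1.3 kb mobile element.

The plan needs two changes. She should lower chloramphenicol to 10 µg/ml for the initial selection and all later growth. She must also screen, because only around one integrant in three is free of IS10 at that dose, and two colonies could easily both be affected.

I recommend amplifying across the cat promoter in about fifteen colonies, with the original construct as the control. Sequencing an oversized product will confirm its identity. She should bank clones with correct junctions and only the normal promoter product, and use those for the excision comparison.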